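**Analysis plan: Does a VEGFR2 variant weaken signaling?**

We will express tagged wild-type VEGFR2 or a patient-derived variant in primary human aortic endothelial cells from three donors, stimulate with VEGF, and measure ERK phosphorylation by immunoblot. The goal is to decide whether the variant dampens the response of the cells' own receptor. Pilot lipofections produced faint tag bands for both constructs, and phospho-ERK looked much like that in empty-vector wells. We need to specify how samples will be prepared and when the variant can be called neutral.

We will not call the variant neutral until both constructs are adequately expressed, because a scarcely expressed receptor would leave ERK unchanged whatever its properties. Expression is probably restricted by plasmid sensing through cGAS–STING and TBK1/IKKε, so adding DNA is an unreliable remedy. We will instead inhibit these kinases transiently with MRT67307, anticipating about four- to fivefold more protein.

**Preparation.** Cultures will remain in fully supplemented medium during transfection.

1. We will plate 40,000 cells per well in 24-well plates for 80–90% confluence the following day.
2. Each well will receive 100 ng DNA, equivalent to 2.5 µg per million cells. DNA and 0.2 µL P3000 in 50 µL Opti-MEM will be incubated for 10 minutes with 0.75 µL Lipofectamine 3000 in a further 50 µL.
3. MRT67307 will be added to 5 µM immediately ahead of the complexes.
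4. At 4 hours, or sooner if stress appears, we will rinse away the potentially toxic complexes and **restore 5 µM MRT67307 in fresh medium**. Exposure that ends at this rinse is ineffective.
5. We will wash out the inhibitor at 24 hours, then stimulate and lyse at about 48 hours, while expression persists.

**Qualification.** Each donor will first be tested with 0–5 µM inhibitor at 100 and 200 ng DNA. We will adopt the lowest doses that give adequate expression in healthy cells and confirm the gain against inhibitor-free transfection by blot. We will also count tag-positive cells, since untransfected neighbors dilute any effect on ERK and a stronger band does not reveal their number.

**Comparison.** Phospho-ERK relative to total ERK will be compared within donors at similar tag levels. Empty-vector wells will receive identical DNA amounts and inhibitor exposure. Wild-type receptor must localize and respond to VEGF normally. Recovery after washout is not directly established, so inflammatory, autophagic or metabolic follow-up will require separate verification or another method.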